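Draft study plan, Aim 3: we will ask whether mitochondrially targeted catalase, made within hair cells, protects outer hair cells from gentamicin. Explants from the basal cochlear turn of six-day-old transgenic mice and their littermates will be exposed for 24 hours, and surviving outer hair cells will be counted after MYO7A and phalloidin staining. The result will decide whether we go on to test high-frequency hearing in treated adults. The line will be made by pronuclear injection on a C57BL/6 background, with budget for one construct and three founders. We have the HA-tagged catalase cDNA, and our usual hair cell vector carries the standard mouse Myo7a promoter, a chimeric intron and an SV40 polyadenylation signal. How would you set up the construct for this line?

The cells that decide this aim are basal outer hair cells, first at six days and later in adults. The construct must put catalase in their mitochondria at both ages, or a negative result will tell us little.

The protein is the easier part. Catalase normally goes to peroxisomes, so it needs an amino-terminal mitochondrial presequence and removal of its carboxy-terminal peroxisomal signal. The HA tag belongs at the carboxyl end, where presequence cleavage will not remove it. The chimeric intron and SV40 signal are unobjectionable. Early hearing loss in C57BL/6 is manageable with young adults and littermate controls.

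The promoter looks safe because every hair cell stains for MYO7A. But that antibody detects protein regardless of which transcription start produced it. Myo7a has alternative starts, and their use differs between inner and outer hair cells and along the cochlea. A fragment carrying the standard start could therefore work well in inner and apical cells yet be weak in basal outer hair cells. Bright MYO7A staining would conceal that weakness, as would an HA blot of whole cochlea, and you could wrongly conclude that catalase does not protect.

Would three founders rescue us? They sample different insertion sites, but all inherit any bias in the promoter. Prestin regulatory sequence offers outer hair cell specificity, but prestin is still rising at six days, which is awkward for your explants. Myo15 is active in both hair cell types from before that age into adulthood, and expression in inner hair cells does not harm this experiment.

I would use a mouse Myo15 hair cell promoter, followed by your intron, the mitochondrial presequence, the modified catalase with HA, and the SV40 signal. I am moderately confident this is the better bet, although any promoter fragment can disappoint after random insertion. Before gentamicin experiments, select the line by mitochondrial HA staining in basal outer hair cells at both ages.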